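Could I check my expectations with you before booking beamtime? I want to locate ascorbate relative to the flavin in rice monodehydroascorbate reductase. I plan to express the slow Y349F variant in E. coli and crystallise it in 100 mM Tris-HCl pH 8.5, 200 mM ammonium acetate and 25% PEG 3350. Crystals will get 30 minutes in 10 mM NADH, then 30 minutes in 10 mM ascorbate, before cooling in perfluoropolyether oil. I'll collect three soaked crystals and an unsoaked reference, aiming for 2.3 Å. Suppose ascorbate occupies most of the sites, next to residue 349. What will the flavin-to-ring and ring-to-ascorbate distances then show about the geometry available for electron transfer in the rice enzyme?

The first thing I notice is that the ring you want to measure from belongs to the residue you have changed. Could phenylalanine sit somewhere that tyrosine doesn't, so that the distances describe only the variant? Your unsoaked reference will reveal movement on soaking, but it carries the same substitution.

For that to mislead you, the ring would have to adopt another rotamer or move by an ångström or more. Phenylalanine keeps the same backbone attachment and aromatic ring, losing only the hydroxyl. A ring packed beside a flavin is held largely by the contacts around it, and those remain, so I would expect a shift of a few tenths of an ångström. That is roughly your coordinate uncertainty at 2.3 Å. Electron tunnelling slows roughly threefold to fourfold per ångström through protein, so such a shift would not turn a workable arrangement into an unworkable one. Nor does slow turnover imply a displaced ring, since losing a hydroxyl that donates a hydrogen bond or helps with proton transfer can slow catalysis by itself.

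So the distances should give you a good picture of the geometry available in the rice enzyme. Measure the closest edge-to-edge separations from the isoalloxazine to the ring, from the ring to ascorbate, and directly from flavin to ascorbate, and quote them to about the nearest half ångström. If both gaps are roughly 3.5 to 4.5 Å and the ring lies between the partners, residue 349 is in contact with both and is well placed to couple them. A direct separation comfortably below about 14 Å would be short enough for tunnelling at catalytic rates.

Describe it as the Y349F product complex, with ascorbate marking the likely site of the very similar radical substrate, and show the agreement among your three soaked crystals. I would book the beamtime.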